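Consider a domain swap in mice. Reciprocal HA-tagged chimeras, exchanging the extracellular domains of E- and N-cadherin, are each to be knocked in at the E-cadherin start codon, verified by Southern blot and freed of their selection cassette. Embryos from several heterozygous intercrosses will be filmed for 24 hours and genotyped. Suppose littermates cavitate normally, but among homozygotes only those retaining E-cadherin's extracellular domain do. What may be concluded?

A Southern blot confirms correct targeting but does not measure protein, so could the failing chimera simply be scarcer? Both constructs use the same endogenous promoter and start codon, and neither retains a cassette that might disturb expression. Cavitation also tolerates a moderate reduction, since embryos with one functional E-cadherin allele develop normally. Dose would explain the result only if one chimera were severely deficient at the cell surface. That is unlikely for an exchange of whole domains between closely related cadherins, and the shared HA tag makes their levels easy to compare.

The reasonable conclusion is that E-cadherin's specific role in blastocyst formation lies in its extracellular domain. That domain supports cavitation even when joined to N-cadherin's remaining portion, whereas E-cadherin's remaining portion cannot do so with N-cadherin's extracellular domain. The cytoplasmic tails are therefore interchangeable for this step, although a tail may still be needed. Normal littermates exclude poor culture conditions as the cause. Whether the extracellular domain contributes through adhesion or through a signalling partner is the next question.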